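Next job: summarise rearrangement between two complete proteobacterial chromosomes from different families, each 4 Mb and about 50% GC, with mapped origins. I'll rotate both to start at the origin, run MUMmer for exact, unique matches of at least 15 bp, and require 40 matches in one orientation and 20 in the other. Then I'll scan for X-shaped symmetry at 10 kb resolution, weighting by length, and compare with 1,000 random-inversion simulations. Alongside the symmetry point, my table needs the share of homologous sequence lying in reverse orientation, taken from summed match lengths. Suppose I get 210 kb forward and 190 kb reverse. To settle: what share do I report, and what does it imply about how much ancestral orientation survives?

Let's ask what MUMmer would return if these chromosomes shared no ancestry. It responds to identical strings, and we offer it 4 million × 4 million, or 1.6 × 10¹³, position pairs per orientation. Each matches for 15 bases with probability 4⁻¹⁵, about one in a billion. Counting only maximal matches, we expect roughly 11,000, totalling 170 kb in each orientation. Uniqueness removes few, because most 15-mers occur only once in a genome this size, and the 40 and 20 match thresholds are passed by chance alone.

Could this background also move the symmetry point? It is spread diffusely, so it mainly adds noise, and a strong X could survive. In summed lengths, however, it supplies roughly 340 of our 400 kb and pulls the share towards one half. Subtracting it leaves 40 kb forward and 20 kb reverse, but codon bias could raise the background enough to change that ratio completely.

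So we shouldn't report 47.5%, or infer that ancestral orientation has been randomised. These totals cannot tell us how much survives. We should rerun at 20 bp or more, where chance contributes only a few hundred bases per orientation, and take the share from chained alignments or, better across families, single-copy orthologues.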